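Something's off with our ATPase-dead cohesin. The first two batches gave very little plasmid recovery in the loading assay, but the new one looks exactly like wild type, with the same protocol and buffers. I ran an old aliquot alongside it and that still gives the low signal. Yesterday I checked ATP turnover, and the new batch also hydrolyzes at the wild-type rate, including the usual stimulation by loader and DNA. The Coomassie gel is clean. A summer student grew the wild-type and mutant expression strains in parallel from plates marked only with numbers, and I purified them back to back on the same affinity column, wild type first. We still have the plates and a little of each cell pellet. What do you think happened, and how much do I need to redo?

Your new batch is almost certainly wild type, probably from a plate or culture mix-up. Column carryover is possible, but would be unlikely to give fully wild-type activity.

- PCR and sequence across the mutation from both plates and both pellets, checking for mixed peaks.
- If the mutant pellet reads wild type or mixed, regrow from a sequenced single colony.
- If it reads cleanly mutant, suspect swapped tubes or carryover, and repurify.

You need to redo one mutant prep, on fresh resin, plus any experiments that used this batch. Results from the first two batches stand. Check the ATPase activity of the parallel wild-type prep today, because a straight swap would mean your mutant is in those tubes. If sequencing agrees, you can relabel both and skip the prep.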